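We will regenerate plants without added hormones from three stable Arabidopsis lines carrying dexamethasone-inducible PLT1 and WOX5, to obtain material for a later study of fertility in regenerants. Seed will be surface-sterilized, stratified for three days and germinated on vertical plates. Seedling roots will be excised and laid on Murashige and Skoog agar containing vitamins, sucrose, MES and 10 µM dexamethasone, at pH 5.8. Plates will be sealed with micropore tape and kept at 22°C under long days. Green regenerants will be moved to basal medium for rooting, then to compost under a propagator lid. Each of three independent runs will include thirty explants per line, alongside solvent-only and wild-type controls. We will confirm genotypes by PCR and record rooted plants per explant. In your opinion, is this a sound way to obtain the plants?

Conventional regeneration from Arabidopsis roots uses auxin to establish tissue resembling a root meristem, followed by cytokinin to redirect it towards shoots. Ordinary roots on basal medium would therefore be expected to yield little. These lines, however, carry inducible regulators of the stem cell state that the auxin step normally helps to establish. Their roots contain responsive pericycle cells and can make hormones of their own, so omitting added hormones has a reasonable biological basis.

Excision removes the supply of sugar and vitamins from the shoot, but the medium replaces both. Dexamethasone at 10 µM is a usual inducing concentration, and thin roots lying on agar should absorb it readily. MES steadies the pH, micropore tape limits ethylene accumulation, and long days support greening. None of these conditions conflicts with the needs of the explants.

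Continued expression of root stem cell regulators could prevent normal shoot development. The transfer to basal medium deals with this by withdrawing the inducer, and any carryover should decline as the plants grow. Green tissue might also be mistaken for successful regeneration, but counting rooted plants avoids that error. Silencing or a poor insertion site could reduce yield, although three lines and ninety explants per line spread that risk. Solvent controls will expose leaky activity or shoots arising from stray hypocotyl tissue, while wild-type controls will reveal effects of dexamethasone alone.

The later fertility study raises the possibility that regeneration will alter ploidy or floral development. Such changes would be part of what a study of regenerants sets out to examine, so they do not undermine this way of producing them. PCR confirms the presence of the constructs rather than their activity, which is sufficient for establishing identity.

The work should go ahead as planned. The main remaining risk is uneven yield among lines, which the design will measure directly. Confidence is fairly high that this is a sound way to obtain the plants, although their number cannot be predicted beforehand.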